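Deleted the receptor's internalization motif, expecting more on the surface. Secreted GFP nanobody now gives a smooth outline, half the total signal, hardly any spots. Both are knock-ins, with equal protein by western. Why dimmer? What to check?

Most likely the deletion did what you intended, and the missing signal is the endosomal pool. Wild-type receptor keeps carrying nanobody into the cell, where the fluorophore can accumulate over hours. The mutant holds only what is bound at the membrane, so total brightness can fall while surface receptor rises. The smooth outline and missing spots fit this well, and the western measures receptor rather than accumulated nanobody.

I'd check in this order:

- Remeasure your existing images using line scans across spot-free membrane, with local background subtracted. An equal or brighter mutant outline supports this explanation, although tiny vesicles can inflate the wild-type value.
- Label the surface directly, which is the decisive test. Use samples without the secreted reporter, since it occupies the tag. Apply about 20 to 50 nM dye-labeled nanobody to live cells or dissected tissue for 30 minutes on ice, wash, fix and image without detergent. Include an untagged control. I'd expect the mutant to be at least as bright.
- Warm a parallel labeled sample for 15 to 30 minutes. Wild type should form spots while the mutant stays smooth. Overlap of the original spots with Rab7 or LAMP1 would also confirm that they are internal.

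If direct surface staining is lower in the mutant, the next suspect is impaired delivery, because the deletion may also disturb folding or an export signal without changing total protein. Look for ER retention in permeabilized samples, or increased Endo H sensitivity if the receptor is glycosylated. The fix would be point mutations in the motif's key residues instead of a deletion.

If surface staining is higher but the secreted reporter's outline stays weak, nanobody supply may be limiting, so try a stronger source.

For the final comparison, report cold surface staining relative to total receptor, or use surface biotinylation if you have cultured cells. A modest increase would be reasonable if most wild-type receptor was already at the surface.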